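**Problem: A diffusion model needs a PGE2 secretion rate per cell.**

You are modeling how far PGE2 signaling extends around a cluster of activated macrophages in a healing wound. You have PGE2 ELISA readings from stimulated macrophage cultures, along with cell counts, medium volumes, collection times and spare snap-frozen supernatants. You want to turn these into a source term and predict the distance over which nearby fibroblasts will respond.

**Action:** Verify the concentration first. ELISA can overestimate PGE2 in these supernatants, probably by detecting related cyclooxygenase products. Any excess passes proportionally into the secretion rate and stretches the predicted signaling range. A linear dilution series does not clear the kit, because cross-reacting lipids can dilute linearly too.

1. Submit spare aliquots for liquid chromatography with tandem mass spectrometry (LC-MS/MS), specifying a known 2–3 ng of PGE2-d4 internal standard per mL before extraction.
2. Require proof from authentic standards that PGD2, which shares PGE2's transition, forms a separate peak.
3. Convert PGE2/PGE2-d4 area ratios to nanograms against concurrent standards, and divide by aliquot volume.
4. Calculate net secretion as the concentration increase multiplied by culture volume, divided by both cell number and elapsed time.

**Check:** Evidence for this bias differs among laboratories. Calculate ELISA/LC-MS/MS ratios on matching aliquots for each treatment, and accept kit concentrations where these are near one.

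**If only ELISA is available:** Describe the input as immunoreactive prostaglandins, treat the rate as a probable upper estimate, and model lower rates too.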